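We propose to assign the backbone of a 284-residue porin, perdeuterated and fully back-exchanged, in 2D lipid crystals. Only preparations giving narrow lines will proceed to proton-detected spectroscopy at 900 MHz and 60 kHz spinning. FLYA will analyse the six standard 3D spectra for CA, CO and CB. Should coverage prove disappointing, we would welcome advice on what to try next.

Most reviewers would blame a heterogeneous sample, but your requirement for narrow lines makes that unlikely. My concern is that all six measurements identify their subjects in the same way. If that identifier is shared by several subjects, further measurements relying on it inherit the confusion. Your carbon shifts are grouped solely by amide position, and among 284 residues some amides will coincide, while similar carbon shifts will suggest several neighbours. This is probably why automation can stall near a quarter of such a sequence. You could lose months remaking a good sample.

The next thing to try is a different kind of link, and it belongs in the initial budget. If short trials show adequate sensitivity, record 4D (H)COCANH and (H)(CO)CACONH, so that each connection rests on two carbons known to belong together. Alternatively, bypass carbon matching with 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. On limited evidence, either pair roughly doubles coverage, and further spectra add little. Please request time for all six plus one complete pair, followed by manual extension.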